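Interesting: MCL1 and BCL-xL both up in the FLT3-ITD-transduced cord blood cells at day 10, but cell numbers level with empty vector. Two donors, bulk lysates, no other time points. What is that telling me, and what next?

Most likely FLT3-ITD is signaling, but your medium gives it no advantage to show. Both proteins are survival factors downstream of STAT5, and extra protection adds few cells when cytokines already keep the controls alive. Alternatively, faster division could be offset by more death, or the lysates could reflect a different lineage mix, since erythroid cells are rich in BCL-xL. A day 10 lysate also describes only the survivors, so BCL-xL can be up without the population surviving better. Whether the two go together varies between systems, so check death directly. With two donors at one time point, it's a lead.

1. Start with cytokine withdrawal. Wash both groups and replate equal numbers in full, one-tenth and no cytokines, omitting FLT3 ligand. Measure viable counts and Annexin V on days 2, 4 and 7, keeping dying cells in the Annexin V analysis. An advantage only in reduced cytokines would support masking by the medium.
2. Follow the reporter-positive fraction, if you have one, for three weeks, because low transduction or a late effect can disappear in total counts.
3. Check EdU, phospho-STAT5, CD34, CD33 and CD235a by flow to separate turnover from lineage shifts. If the populations differ, repeat the blot on matched, sorted cells.
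4. If survival improves, test whether about 10 nM quizartinib reverses it and lowers both proteins, then titrate S63845 and A-1331852 to compare MCL1 and BCL-xL dependence.

Add a third donor, and harvest at a fixed interval after feeding, because MCL1 turns over quickly and responds to fresh cytokines.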